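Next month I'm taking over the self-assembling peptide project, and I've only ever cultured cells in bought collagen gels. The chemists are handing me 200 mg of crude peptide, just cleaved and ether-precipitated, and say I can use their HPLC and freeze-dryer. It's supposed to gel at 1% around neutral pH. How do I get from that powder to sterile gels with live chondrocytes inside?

Purify it, exchange the trifluoroacetate (TFA), sterile-filter it, then gel it around the cells. Expect perhaps 50 to 100 mg, enough for 5 to 10 mL of gel.

Have the chemists help with a preparative C18 run in water/acetonitrile with 0.1% TFA. Pool fractions above 95% purity with the correct mass and freeze-dry. Residual TFA can harm cells, so freeze-dry three more times from 5 to 10 mM HCl, then once from water. If the peptide is acidic and precipitates in acid, purify in ammonium bicarbonate on a compatible column instead.

Pass that last solution through a 0.2 µm filter while dilute, since concentrated stocks clog, and dry it in sterile, preweighed, filter-capped tubes.

Dissolve at 2% in sterile 10% sucrose, which protects cells without salt triggering assembly. Rehearse without cells, using phenol red to see how much neutralization it tolerates while remaining pipettable.

Wash the chondrocytes in sucrose, resuspend at 10 to 20 million/mL and mix 1:1 with peptide. Immediately dispense 50 µL portions and gently overlay with medium. Change it twice within 30 minutes, because lingering acidity kills cells, and pipette carefully, as these gels tear easily.

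Check live/dead staining on days 1 and 7 alongside your collagen gels. Early death suggests slow neutralization, while weak gels may need 1.5% peptide.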